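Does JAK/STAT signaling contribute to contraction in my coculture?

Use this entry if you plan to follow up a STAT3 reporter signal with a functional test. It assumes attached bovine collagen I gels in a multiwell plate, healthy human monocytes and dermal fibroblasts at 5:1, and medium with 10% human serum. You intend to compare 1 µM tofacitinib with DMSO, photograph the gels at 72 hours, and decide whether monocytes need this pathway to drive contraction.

The main risk is a false negative from adding the drug at casting. Under these conditions, gels dosed at 0 hours still contract strongly, while gels dosed at 24 hours are strongly inhibited. The explanation remains unsettled. Monocytes have already raised fibroblast STAT3 reporter activity by 24 hours, but do not take that as a reason to dose earlier.

1. Prepare one set of gels for 1 µM tofacitinib at 0 hours and another for 1 µM at 24 hours only. This is the comparison that matters most.
2. Prepare a third set dosed at both times, and a fourth given the same total in a single addition. Repeated dosing is unproven as a substitute for waiting, and the fourth set helps separate the schedule from the amount.
3. Match the DMSO and handling for every schedule.
4. Measure all gels 72 hours after casting, whenever they were dosed.
5. Check viability, because cell loss can look like inhibition.
6. Measure phospho-STAT3 in parallel gels to confirm that the drug suppresses signaling.

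If you include 5 µM SB-505124 as a TGF-β receptor control, add it at casting. It does not reduce contraction when added at 24 hours.

Choose the tofacitinib schedule from your results, since consistency across fibroblast donors has yet to be shown.

- If the 0-hour dose inhibits contraction, keep it.
- If it fails and both the delayed and repeated doses work, the drug may be losing activity. Delay it or replenish it.
- If no schedule works, do not exclude JAK without confirmed phospho-STAT3 suppression.
- If only the delayed dose works, keep the first day free of drug.

Unless these checks point elsewhere, add tofacitinib at 24 hours and judge the pathway's contribution from that arm.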